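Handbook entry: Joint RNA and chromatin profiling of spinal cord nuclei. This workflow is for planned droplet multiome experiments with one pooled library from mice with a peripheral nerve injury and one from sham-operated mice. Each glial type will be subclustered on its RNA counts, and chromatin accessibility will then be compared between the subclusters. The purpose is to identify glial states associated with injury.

1. Extend the standard mitochondrial, ribosomal, sex and dissociation exclusions with Cmss1 and Cdk8. In whole-cell droplet data from mouse cortical glia, these two can be higher across one library and distort subclusters, even after ambient RNA correction. Adding them is cheap and needs no preliminary test.

2. For each glial type, select variable features and then run `VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)` before PCA, with the extended list in `exclude`. Any distortion of the RNA groups would otherwise carry into the chromatin comparison.

3. Preserve the counts and plot both genes by library and cell type. Spinal cord nuclei and multiome chemistry lie outside the setting where the shift is known, so see whether it appears.

4. If subclusters still separate by library, find genes moving the same way in all major types, starting at an absolute log2 fold change above 1. Try excluding scattered, unrelated hits, but retain coherent programs, which may be real.

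5. Withhold any claim that injury regulates either gene until you have replicate libraries, because two pools cannot separate injury from animals or preparation.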